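Compare a treatment only with its absence, and it collects credit for whatever any similar burden would do. In fly neurons, a gene-silencing RNA hairpin can activate the energy sensor AMPK even when it has no target, possibly by engaging the silencing machinery. Against flies expressing no hairpin, the rise looks like news about one gene.

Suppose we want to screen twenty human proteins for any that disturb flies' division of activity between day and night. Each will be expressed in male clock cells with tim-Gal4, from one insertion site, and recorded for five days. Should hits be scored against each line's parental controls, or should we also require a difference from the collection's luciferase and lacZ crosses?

Every candidate adds a manufacturing load that its parental controls escape, and loads can act regardless of content. Making a protein here is like making a hairpin there, although the mechanisms may differ, so the first scheme risks a list of false hits.

Choose the second. With tim-Gal4, unrelated proteins can shift day/night activity while leaving free-running period and rhythm strength intact, and parental controls cannot show this. Record both reporter crosses in every run, with about 32 flies per genotype and matched backgrounds. Allowing for multiple comparisons, accept only candidates that differ from both reporters and from their own driver-only and UAS-only controls.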